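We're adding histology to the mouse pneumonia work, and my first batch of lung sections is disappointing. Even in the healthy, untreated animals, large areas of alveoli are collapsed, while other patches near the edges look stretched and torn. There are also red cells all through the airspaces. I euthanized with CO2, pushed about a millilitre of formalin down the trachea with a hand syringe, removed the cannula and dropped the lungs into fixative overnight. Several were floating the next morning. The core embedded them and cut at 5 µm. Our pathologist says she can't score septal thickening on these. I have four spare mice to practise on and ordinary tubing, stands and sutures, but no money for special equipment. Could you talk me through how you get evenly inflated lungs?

Inflate by gravity at constant pressure, then tie off the trachea before removing the cannula. Your syringe probably tore the edges, and fixative escaping through the open trachea let the rest collapse. The red cells most likely came from CO2, which causes alveolar haemorrhage.

1. Clamp an open 20 mL syringe barrel to a stand, with tubing, a clip and a 20 to 22 gauge blunt cannula. Fill with 10% neutral buffered formalin in a hood, set the fluid surface 25 cm above the chest, and clear all bubbles.
2. Euthanize with an injectable anaesthetic overdose, as your protocol allows, then cut the abdominal aorta. Avoid cervical dislocation, which also puts blood in the airways.
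3. Expose the trachea and pass a suture beneath it. Nick the diaphragm and open the chest without touching the lungs.
4. Insert the cannula just below the larynx and tie it in, keeping the tip well above the bifurcation.
5. Open the clip and let the lungs fill for about five minutes. Every lobe should expand to its edges, usually taking around a millilitre in total.
6. With the pressure still on, tighten a second ligature below the tip, then withdraw the cannula.
7. Lift out the heart and lungs together by the trachea and fix for 24 hours in about 20 mL. Floating reflects trapped air, so hold them under with gauze.
8. Transfer to 70% ethanol and request consistent orientation. Sections at 5 µm are fine.

If one side stays flat, pull the cannula back slightly. If the reservoir keeps draining, look for a loose tie or nicked lobe. Should blood still obscure the septa, gently perfuse 5 to 10 mL of PBS through the right ventricle before inflating.

Practise on two mice and show your pathologist those sections before using the others. In the real study, avoid lavaging lungs meant for scoring, since that washes out the exudate.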